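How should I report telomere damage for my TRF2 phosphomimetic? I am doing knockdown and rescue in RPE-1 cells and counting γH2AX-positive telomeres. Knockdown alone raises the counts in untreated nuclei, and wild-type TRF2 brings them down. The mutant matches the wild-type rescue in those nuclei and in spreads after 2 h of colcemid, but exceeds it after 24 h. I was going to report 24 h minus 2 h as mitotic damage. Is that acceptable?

Yes, that subtraction suits your data. For each line and biological replicate, take the mean foci per metaphase at 24 h and subtract the mean at 2 h. Then compare the mutant's increase with that of the wild-type rescue.

The calculation relies on mitotic deprotection needing about four hours of arrest, so that the early sample precedes it. It misleads when a TRF2 mutation shortens that interval and puts mitotic foci into the baseline. The sign of this is an excess in 2 h spreads despite normal interphase nuclei. Your mutant matches the rescue in both, so there is no early excess to misassign. Your knockdown also shows that the nuclear assay can detect a failure of protection.

You can therefore describe the allele as protective in interphase, with deprotection that still requires prolonged arrest.

When you plot the increases, include control cells with endogenous TRF2. Overexpressed wild-type protein suppresses foci even at 24 h, so the controls will show whether your mutant exaggerates the ordinary response to arrest or simply allows it.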